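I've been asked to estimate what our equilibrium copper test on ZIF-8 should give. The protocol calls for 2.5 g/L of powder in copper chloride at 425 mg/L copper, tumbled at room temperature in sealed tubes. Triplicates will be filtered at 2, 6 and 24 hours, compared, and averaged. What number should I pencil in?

Evaporation is the first worry, but the tubes are sealed.

I am, though, assigning a single uptake to a solid that can restructure in solution, and such solids may briefly hold more than they keep. For ZIF-8, final copper uptake can be 20–25% short of the half-hour figure, probably because a weakly binding framework falls apart. Experience varies among labs, so any early value needs checking against late ones.

To mislead me, that peak would have to be sampled. Under these conditions the rebound, where it occurs, levels off at around 75 minutes, and our first tubes come off at two hours. The protocol already measures the plateau.

I'll pencil in roughly 120 mg/g, run it as written, and report the measured average.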